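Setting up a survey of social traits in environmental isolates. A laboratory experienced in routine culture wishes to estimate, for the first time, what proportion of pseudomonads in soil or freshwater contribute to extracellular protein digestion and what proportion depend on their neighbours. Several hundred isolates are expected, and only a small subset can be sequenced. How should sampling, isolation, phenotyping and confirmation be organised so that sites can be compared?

Use one protocol everywhere, pick isolates at random, and measure production and dependence separately, since a non-producer does not necessarily rely on its neighbours.

For 400 isolates, a reasonable design is eight sites, five independent samples per site and ten isolates per sample. Collect in one season, record pH and temperature, and process chilled samples within 24 hours. Plate soil suspensions or water filters on CFC agar at 25°C for 48 hours. Pick regardless of fluorescence, purify twice, freeze, and confirm the genus by PCR. Pilot one site first.

Score all isolates in duplicate for clearing on skim milk agar and growth in minimal medium with casein or casamino acids, including known positive and negative controls. Check doubtful halos with azocasein. Candidate dependants grow on amino acids but poorly or not at all on casein. Keep any that still clear milk as a separate class, since a halo shows only the first step of digestion. P. aeruginosa rpoS mutants, for example, clear milk yet rely on their neighbours' aminopeptidase, though this may not apply to wild isolates.

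Test those candidates on casein predigested with filtered producer supernatant, including a supernatant-only control. Confirm a subset by coculture with producers from the same sample. Rescue shows potential dependence, whereas cheating also requires a gain at the producer's expense. Sequence producer/non-producer pairs across sites, using rpoD for identity or genomes to examine aprA and gacS/gacA.

Compare sites by binomial mixed model with sample as a random effect, reporting proportions of culturable pseudomonads. Fifty isolates gives roughly ±14 percentage points before clustering, so choose fewer sites for finer comparisons. Minimise subculturing, because protease-negative gac mutants arise readily.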